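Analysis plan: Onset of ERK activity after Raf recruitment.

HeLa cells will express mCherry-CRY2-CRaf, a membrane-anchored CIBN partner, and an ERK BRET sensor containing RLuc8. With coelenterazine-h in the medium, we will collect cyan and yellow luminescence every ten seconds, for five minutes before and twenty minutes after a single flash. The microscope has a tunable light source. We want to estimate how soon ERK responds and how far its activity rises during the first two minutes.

The most consequential choice is the stimulus wavelength. We will activate CRY2 at 490 nm, although it absorbs best around 450 nm. A few seconds of light near 440 nm can suppress RLuc8/coelenterazine-h emission and raise the yellow/cyan ratio for up to about two minutes, which covers our entire window of interest.

Ratioing offers no protection. Fractional losses c in cyan and y in yellow scale the ratio by (1 − y)/(1 − c), so a hypothetical 10% loss of cyan alone would be scored as an 11% response.

1. We will focus and select fields using mCherry, so that CRY2 remains inactive before the baseline.
2. The starting stimulus will be one 100 ms pulse at 490 nm and about 55 µW/cm², with a band narrow enough to exclude light near 440 nm.
3. We will calibrate dose, defined as irradiance × duration, starting from 5.5 µJ/cm². We will adopt the lowest dose that reliably moves mCherry from cytoplasm to membrane, which establishes activation independently of BRET.
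4. Cells expressing the sensor without CRY2 will receive that same pulse in coelenterazine-h. Their ratio must remain flat before we proceed. Unilluminated cells cannot serve this purpose, because the disturbance requires light.
5. We will plot each background-subtracted channel separately and flag abrupt cyan dips that recover within two minutes. Real increases in energy transfer also reduce cyan, so the sensor-only cells will decide the interpretation.
6. We will divide each cell's ratio by its baseline mean, then report the time of the first sustained rise and the amplitude at two minutes.

Should light near 440 nm prove necessary, we will minimize the dose, measure recovery in sensor-only cells, and exclude the affected frames. Any onset within that interval will be reported as unresolved.

Evidence on wavelength is limited, so we regard 490 nm as a working choice, which steps 3 and 4 will verify on our microscope.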